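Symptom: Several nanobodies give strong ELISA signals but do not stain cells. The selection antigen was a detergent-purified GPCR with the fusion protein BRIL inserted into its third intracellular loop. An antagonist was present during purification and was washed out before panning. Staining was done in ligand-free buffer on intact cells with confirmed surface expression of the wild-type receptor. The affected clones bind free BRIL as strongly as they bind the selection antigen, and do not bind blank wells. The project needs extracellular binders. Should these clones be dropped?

Diagnosis: Equal binding to free BRIL shows that these clones recognize the fusion partner. The wild-type receptor on the cells contains no BRIL, which fully accounts for the missing signal.

A similar symptom arises when a nanobody binds the extracellular pocket only while a particular drug is there, often the compound used in purification. That possibility matters for receptor-specific clones whose epitopes are unknown, and those deserve staining with the purification compound and other ligands before rejection. Here, full binding occurs to a soluble protein with neither receptor nor antagonist present. Filling the receptor's pocket cannot supply the missing epitope, so a ligand panel is unnecessary for these clones.

Action: Drop them from the extracellular campaign and record them as BRIL binders. Check the rest of the collection against free BRIL before spending time on purification or cytometry. If too few candidates remain, repeat the selection after depleting the library on immobilized BRIL, or alternate rounds with a receptor construct that lacks the fusion. Carry the receptor-specific clones forward to cell testing.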